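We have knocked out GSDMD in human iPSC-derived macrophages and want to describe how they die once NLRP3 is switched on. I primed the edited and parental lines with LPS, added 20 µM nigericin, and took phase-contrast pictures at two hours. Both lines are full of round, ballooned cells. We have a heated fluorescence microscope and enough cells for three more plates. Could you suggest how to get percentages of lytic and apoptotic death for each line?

Ballooned cells arise whenever water rushes in, whether through pyroptosis or another ion imbalance. Nigericin can swell GSDMD-deficient mouse macrophages despite active apoptotic caspases, probably through its own osmotic effects, so your pictures may hide apoptosis. Results vary between laboratories, and human cells need their own pilot, so first compare nigericin with 5 mM ATP, the better starting choice for scoring shape.

Prime both lines with 100 ng/mL LPS for three hours. Two hours before stimulation, add a fluorogenic caspase-3/7 (DEVD) substrate and 0.1 µg/mL propidium iodide (PI). Image at baseline, immediately after stimulation, and every few minutes past two hours. Confirm that ATP lyses the parental line, include an ATP well with NLRP3 inhibited, and ignore transient blebs.

Pyroptotic cells also become DEVD-positive, so calculate each cell's lag as PI onset minus DEVD onset. The spread of parental lags defines simultaneous. Count shrinkage and fragmentation with a clearly positive lag as apoptosis, swelling with simultaneous signals as primary lysis, and conflicts as ambiguous. Support the percentages with blots for cleaved caspase-3 and caspase-8.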